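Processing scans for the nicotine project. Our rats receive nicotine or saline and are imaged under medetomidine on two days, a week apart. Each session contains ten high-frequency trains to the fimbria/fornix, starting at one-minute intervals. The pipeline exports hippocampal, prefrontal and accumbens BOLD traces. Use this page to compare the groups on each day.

Sessions come in two kinds: in roughly half, the first hippocampal response persists, probably through afterdischarges, and late hippocampal responses are larger as well. Simply averaging late trains still mixes them.

1. Normalize to the opening baseline and keep slow signals, because filtering can erase the persistence.
2. Blind to group, label each session brief or persistent from the two clusters in first-response recovery time. This step matters most. Relabel on day two, since rats can switch, and never force a split.
3. Copy the label to all regions, because the accumbens may not reveal the state.
4. Compute 100 × (signal / baseline − 1) from the 12 seconds before each train, since the starting level moves.
5. Average trains five to ten per rat, because responses have settled by then.
6. Compare amplitude and time to peak between treatments within each state, so that unequal mixtures cannot mimic a drug effect.
7. Add state counts and the pooled comparison, since nicotine could change the state itself and bias step 6.
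8. Confirm that sorting narrows the spread, and record electrically when feasible, because the supporting evidence is limited and indirect.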